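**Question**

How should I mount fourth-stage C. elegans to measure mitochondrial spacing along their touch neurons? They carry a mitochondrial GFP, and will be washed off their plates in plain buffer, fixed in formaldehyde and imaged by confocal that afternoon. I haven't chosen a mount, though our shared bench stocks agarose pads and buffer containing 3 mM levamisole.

**Best answer**

That buffer contains a drug, and substances added for a measurement can alter its subject. Bafilomycin, for instance, is used to measure cellular recycling, yet raises one of the signals that start it. In live touch neurons, 3 mM levamisole roughly doubles the moving fraction of mitochondria, even with identical mechanical restraint, while slowing anterograde travel.

But those effects need a living cell with working motors. Your worms will be fixed before they meet the buffer, so there will be no transport left to alter.

Use the stock pads and buffer. Add a coverslip, take a stack through each axon, and measure the distances between neighbouring mitochondria.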